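It is easy to declare a bacterial insert duplicated when digital PCR finds more of it than of a distant reference gene. Replication speeds from other species say that half-copied chromosomes should be rare in a slow grower. But its copying is probably slow as well, and single inserts near the origin read high.

Doses can be misjudged in a related way. An amount of vector that is small by gene-delivery standards, carrying mutant KRAS, gives newborn mice dozens of vascular lesions where a few were wanted, possibly because young vessels respond so readily. In both cases, the yardstick was made for something else.

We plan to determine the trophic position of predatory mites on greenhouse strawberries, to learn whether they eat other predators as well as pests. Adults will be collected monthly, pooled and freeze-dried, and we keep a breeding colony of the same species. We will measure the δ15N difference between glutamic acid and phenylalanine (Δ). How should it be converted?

Our ready-made yardstick would be 7.64‰ per feeding step, also obtained from other organisms. Spiders appear to add only about 1.9‰, so their step needs its own term, without which they fall about 0.75 too low. These mites share their external digestion and guanine accumulation, the possible causes. We should therefore suspect low readings that would conceal feeding on other predators. The spider constant can't be assumed for mites, so measure theirs.

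1. Rear several groups from egg to adult on one uniform herbivorous prey.
2. Analyse mites and prey, prepared exactly as the greenhouse samples will be.
3. Calculate enrichment as E = Δ_mite − Δ_prey, with its uncertainty.
4. If E agrees with 7.64‰, use TP = 1 + (Δ + 8.4)/7.64.
5. Otherwise, use TP = 2 + (Δ + 8.4 − E)/7.64, noting that this allows for only one predatory mite step.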